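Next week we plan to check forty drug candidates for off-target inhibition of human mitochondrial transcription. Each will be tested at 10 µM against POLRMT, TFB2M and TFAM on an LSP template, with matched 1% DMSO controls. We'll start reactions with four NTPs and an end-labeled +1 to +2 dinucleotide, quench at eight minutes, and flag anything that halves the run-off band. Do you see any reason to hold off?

One reagent is being taken on trust, namely the short primer through which all your signal passes. Correct pairing doesn't ensure that so small a primer will be extended productively. When it isn't, the uninhibited signal shrinks, and there is less room above background in which to measure a decrease.

At LSP, the dinucleotide is known to misbehave. It stutters on the three identical starting bases, or picks up the +4 nucleotide early and stalls as a trimer. Your controls should therefore understate the real activity, though I can't give you a factor. A constant loss would cancel on normalizing to DMSO, but fainter bands would still make borderline compounds harder to call, and you don't know that the loss is the same with every compound.

Hold off until you have the 5′-phosphorylated RNA trimer for +1 to +3. It consists of one repeated base, yet gives efficient, specific priming. Resist moving it along to finish on the different base at +4, since that version primes badly. This ranking comes from observation, and its cause is unknown. With the +1 to +3 trimer, confirm the run-off length in 1% DMSO, increase the primer until the signal stops rising, and make sure that eight minutes is within the linear phase before adding compounds.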